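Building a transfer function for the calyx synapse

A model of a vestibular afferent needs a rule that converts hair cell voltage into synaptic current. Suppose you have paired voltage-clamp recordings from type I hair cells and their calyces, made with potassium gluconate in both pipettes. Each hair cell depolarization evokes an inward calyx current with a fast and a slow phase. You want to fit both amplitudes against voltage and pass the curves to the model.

First establish which sweeps had a hair cell attached. An unsealed pipette ejects K+ during depolarization, producing graded calyx currents that fit just as smoothly as transmission does.

Open the same sweeps' presynaptic currents without leak subtraction. Require membrane capacity transients, nonlinear activation and tail currents. Missing transients and a straight current-voltage line through the origin indicate seal failure. In the calyx, symmetric on and off jumps support that diagnosis, as does a slow time constant within about 10% of its own +10 mV step response. Fit only validated sweeps, or your model may describe the pipette.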